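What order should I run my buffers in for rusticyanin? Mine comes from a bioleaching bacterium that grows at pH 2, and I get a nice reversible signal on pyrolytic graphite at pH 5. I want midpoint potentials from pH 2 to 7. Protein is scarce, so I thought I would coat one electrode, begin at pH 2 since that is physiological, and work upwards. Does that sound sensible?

Your only evidence that pH 2 is safe comes from where the bacterium lives, yet your protein is sitting on graphite. Even an acidophile's protein can stay folded in acidic solution and lose its electrode signal for good at the same pH. Starting at 2 could therefore spoil every later point.

Begin at pH 5 and collect everything essential where the signal holds steady. Then go down by about half a unit at a time, spending a new film on each value. Scan each at pH 5, at the test pH, and at pH 5 again. Using baseline-subtracted peaks, calculate:

Recovery = final area at pH 5 / initial area at pH 5.

Put a control through the same transfers entirely at pH 5 to allow for ordinary film loss. Your limit lies where recovery drops clearly below the control's. Don't reuse that film or read a potential from its leftover bump.

To find the cause, take circular dichroism and visible spectra of dissolved protein at the failing pH. Repeat the voltammetry under a dialysis membrane so the protein cannot escape, then with about 200 mM NaCl to screen electrostatic effects. Normal spectra with continued loss point to the surface. Surface infrared can tell you whether the protein has left or remains with a shifted amide I band. Reorientation also shifts bands, so read them together with the voltammetry. Distortion on the surface is the likely explanation, but the evidence is narrow and some proteins are unaffected.

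If pH 2 proves out of reach, preincubate with an equimolar redox partner that tolerates the electrode, trap both under the membrane, and scan at about 2 mV/s, since fast scans can hide the mediated peak. Check each protein alone, a non-partner and a redox-inactive variant. This can demonstrate electron transfer at pH 2, but the peak position depends on kinetics, so keep it off your midpoint plot.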